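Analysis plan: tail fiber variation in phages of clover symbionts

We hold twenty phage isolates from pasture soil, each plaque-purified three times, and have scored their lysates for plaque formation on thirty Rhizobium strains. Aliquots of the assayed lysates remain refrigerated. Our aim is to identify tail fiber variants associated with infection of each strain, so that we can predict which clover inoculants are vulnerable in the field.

The association requires each infection profile to belong to one genome. Two unrelated phages can persist through repeated plaque picking, so using the scores directly could credit one phage's fiber with another's hosts. The frequency of this is unknown, so we will check every lysate.

1. We will sequence each assayed aliquot, assemble de novo, and examine all well-covered contigs, since keeping only the largest could discard a second phage. We will inspect reads for misassembly and mixed bases.

2. We will measure capsids and complete tails on many intact particles by electron microscopy, looking for clusters before averaging.

3. Where two genomes and two particle types occur, we will pair them provisionally using tail A / tail B ≈ tape measure gene length A / tape measure gene length B, provided the tail difference clearly exceeds measurement scatter.

4. We will identify plaques on each susceptible strain by genome-specific PCR, including uninfected lawn controls.

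5. We will attempt to separate mixtures on different hosts, then verify and rescore them.

Only profiles tied to a single genome will enter the fiber analysis. Unresolved profiles will be reported as properties of lysates.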